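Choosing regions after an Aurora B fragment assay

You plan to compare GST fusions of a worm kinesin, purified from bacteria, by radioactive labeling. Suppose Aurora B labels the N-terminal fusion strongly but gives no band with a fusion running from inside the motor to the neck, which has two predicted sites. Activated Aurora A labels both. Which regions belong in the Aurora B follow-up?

Keep both for now. Aurora B can miss a fragment yet label a shorter piece of it efficiently, even when Aurora A labels the longer one. The strong N-terminal signal doesn't count against the motor sites either.

Subclone a smaller piece holding both predicted sites. Test it with the original at matched loading, using Aurora B plus INCENP and a known substrate. Score only bands absent from kinase-dead, tag-only and no-substrate controls.

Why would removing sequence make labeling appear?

The cause is unknown, and the observation comes from just one fragment pair. The longer protein may misfold and conceal real sites. Alternatively, the shorter one may present sites that the kinase never normally reaches. A positive short piece therefore supplies only a candidate.

If both lengths now label, retain the region and suspect the earlier run. If neither does and the known substrate works, give it lower priority without ruling it out. If only the smaller piece labels, retain the region, locate the residue by alanine substitution or mass spectrometry, and look for its phosphorylation in native protein.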